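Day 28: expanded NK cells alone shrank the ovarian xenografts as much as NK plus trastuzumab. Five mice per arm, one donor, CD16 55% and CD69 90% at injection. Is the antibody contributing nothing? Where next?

You can't conclude that yet. The experiment shows no detectable added benefit, but five mice per arm will reveal only a large effect. My best bet is that these highly activated cells killed well enough on their own to leave little room for antibody, especially if both arms had near-complete responses.

The next possibility is weak antibody-dependent killing. CD16 at 55% is lowish and, with CD69 at 90%, could reflect activation-induced shedding by ADAM17, which may continue in the tumor. The donor could also have the lower-affinity FCGR3A 158F/F genotype. Third, HER2 expression or antibody exposure may be inadequate, since ovarian lines vary widely in HER2 and NSG mice can clear human IgG quickly.

Look at the individual growth curves first, because faster regression could be hidden by a day 28 comparison. If the mice are still on study, follow regrowth, and stain endpoint tumors for HER2 and any recovered NK cells for CD16.

The quickest discriminating experiment is a four-hour killing assay against your line at effector-to-target ratios from 10:1 down to about 0.3:1, with trastuzumab or isotype at 1 to 10 µg/mL. Use this donor and two others, with SKOV3 or SK-BR-3 as a HER2-high control. Benefit only at low ratios supports a ceiling effect, so reduce the cell dose. Benefit only with other donors points to the product, so change donor or try resting the cells for 24 to 48 hours in low cytokine and recheck CD16. Benefit only against the control line suggests you need a different model. If killing improves throughout, check trough antibody levels in the mice.

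Then pilot a third and a tenth of the current NK dose to find one giving partial control. Repeat with vehicle, trastuzumab alone, NK plus isotype and the combination, using roughly eight to ten mice per arm, refined from your observed variance, and confirm with a second donor. Trastuzumab at 5 to 10 mg/kg weekly, starting a day before the cells, is a reasonable regimen.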